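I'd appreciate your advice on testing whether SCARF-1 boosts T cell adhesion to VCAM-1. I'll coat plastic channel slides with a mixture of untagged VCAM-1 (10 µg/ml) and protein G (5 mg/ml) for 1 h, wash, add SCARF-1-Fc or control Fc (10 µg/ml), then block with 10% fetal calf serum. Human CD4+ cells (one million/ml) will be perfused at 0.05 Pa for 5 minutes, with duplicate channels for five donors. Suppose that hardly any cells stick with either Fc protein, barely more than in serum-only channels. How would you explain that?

Our count reports cells held against flow, which here needs integrins to find VCAM-1 on the plastic. If SCARF-1 did nothing, we would still see VCAM-1 adhesion with control Fc. We have lost that baseline, so let's look at what both channels share.

Could the cells be at fault? Resting CD4+ cells normally bind VCAM-1 appreciably at a gentle 0.05 Pa, so we would need damaged cells or missing divalent cations across all five donors. That is possible, but nothing points to it.

The coating is more suspicious. Protein G at 5 mg/ml exceeds VCAM-1 500-fold by mass, and both compete for limited plastic. That much protein G acts as a blocking agent, leaving VCAM-1 roughly a fraction of a percent of the layer. Being untagged, VCAM-1 cannot be captured by protein G either.

Most likely, then, we have crowded VCAM-1 off the surface, and SCARF-1's ability to boost adhesion remains untested. We should check whether 5 µg/ml was intended, then use roughly 5 to 10 µg/ml protein G, or coat VCAM-1 first. A VCAM-1-only channel should restore adhesion, and anti-VCAM-1 staining can confirm the coating before we compare Fc proteins.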